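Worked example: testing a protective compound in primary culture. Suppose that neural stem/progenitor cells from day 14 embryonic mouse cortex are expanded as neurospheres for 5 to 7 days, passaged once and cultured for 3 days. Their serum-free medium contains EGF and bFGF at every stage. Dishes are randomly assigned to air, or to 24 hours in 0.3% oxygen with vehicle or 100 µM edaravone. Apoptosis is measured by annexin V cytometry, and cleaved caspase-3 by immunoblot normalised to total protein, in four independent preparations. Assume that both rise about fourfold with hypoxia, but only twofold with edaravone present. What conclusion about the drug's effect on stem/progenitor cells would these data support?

Your comparison depends on the dishes containing the same kind of cell at harvest, so I would first ask whether hypoxia could turn them into neurons or astrocytes. To explain the result, a large share would have to differentiate within a day, or a small differentiated population would have to supply most of the deaths. Neither is likely. EGF and bFGF are present throughout, there is no serum, and low oxygen generally favours the progenitor state. Differentiation usually takes several days after mitogen withdrawal. Neurospheres always contain some committed cells, but randomisation spreads those across the groups. Nestin or Sox2 staining alongside cleaved caspase-3 would confirm the identity of the dying cells, though your interpretation doesn't hinge on it.

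I would also ask whether handling errors really cancel. Dissociating spheres for cytometry can cause annexin V binding, and hypoxic cells may be more fragile than air controls, which could inflate the fourfold rise. However, the vehicle and edaravone groups share the same hypoxia, reoxygenation and harvest. For handling to explain the protection, it would have to halve the signal selectively in treated cells and do the same on the immunoblot, which needs no dissociation. Agreement between the two assays makes that unlikely. Total protein is also a sensible denominator, since hypoxia can alter housekeeping proteins such as GAPDH.

Your data would support the conclusion that 100 µM edaravone partly protects cultured embryonic mouse neural stem/progenitor cells from hypoxia-induced apoptosis. Going from fourfold to twofold halves the apoptotic readouts and removes roughly two-thirds of the excess over air controls. That applies to the population as a whole at 24 hours. It would take further experiments to establish that radical scavenging is the mechanism, or that the spared cells survive long term and retain self-renewal.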